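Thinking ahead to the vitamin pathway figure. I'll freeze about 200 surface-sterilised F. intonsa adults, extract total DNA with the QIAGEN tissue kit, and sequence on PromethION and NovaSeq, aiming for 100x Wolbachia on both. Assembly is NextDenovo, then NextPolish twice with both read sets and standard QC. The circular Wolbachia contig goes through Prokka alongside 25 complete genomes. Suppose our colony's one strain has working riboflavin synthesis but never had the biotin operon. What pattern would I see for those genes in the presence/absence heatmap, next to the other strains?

Each heatmap cell records whether a gene was assembled and annotated, so the thing to weigh is whether starting from whole-thrips DNA could make a real gene look absent. That would take either missing sequence or an error that breaks the reading frame. At around 100x, long reads should span most Wolbachia repeats, and with one strain and a circular contig there is little room for a lost segment. Host reads mostly assemble separately. Nanopore indels can cause false frameshifts, but two polishing rounds with 100x Illumina data should leave very few, especially in single-copy genes like these. The riboflavin genes are also scattered around the chromosome, so no single local error could erase the pathway. If you reach your target depth, the figure should reflect the biology.

For comparison, riboflavin synthesis is widely conserved in Wolbachia, whereas the biotin operon was acquired horizontally and occurs in only a few lineages, such as wCle from bedbugs and wLug and wStri from planthoppers.

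So your strain should show ribA, ribB, ribD, ribH, ribE (sometimes labelled ribC) and ribF as present, forming a nearly solid block with the other 25 genomes. Its bioA, bioB, bioC, bioD, bioF and bioH cells should all be empty, as they will be for most strains, with a filled biotin block only in any operon carriers you include. Yours will look like a typical Wolbachia, with riboflavin present and biotin absent.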